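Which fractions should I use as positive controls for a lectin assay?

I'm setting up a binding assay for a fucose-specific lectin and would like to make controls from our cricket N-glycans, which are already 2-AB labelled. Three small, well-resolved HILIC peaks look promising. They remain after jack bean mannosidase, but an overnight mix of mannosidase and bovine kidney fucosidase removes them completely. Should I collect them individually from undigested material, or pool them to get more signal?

Best answer: Collect them individually, and confirm that they contain fucose before using any. Your digest hasn't shown that yet. The bovine enzyme can come with up to around 0.2% β-N-acetylglucosaminidase. Glycans ending in GlcNAc resist mannosidase until that impurity uncaps them, after which they disappear just as yours did. With a fucose-free "positive" control, you could end up troubleshooting a perfectly good lectin.

Digest a little of each fraction with β-N-acetylglucosaminidase only, and rerun it next to the untreated fraction. Earlier elution means terminal GlcNAc. Then submit each for mass spectrometry and fit the composition, remembering the label. A fucose adds 146.06 Da and a GlcNAc adds 203.08 Da. Keep the fractions with fucose, including any that also have the cap, and only then check whether the linkage suits your lectin.

There is little direct evidence on how often the impurity does this. You can check your lot by seeing whether it removes GlcNAc from a non-fucosylated standard with the same substrate amount, enzyme dose and incubation time.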